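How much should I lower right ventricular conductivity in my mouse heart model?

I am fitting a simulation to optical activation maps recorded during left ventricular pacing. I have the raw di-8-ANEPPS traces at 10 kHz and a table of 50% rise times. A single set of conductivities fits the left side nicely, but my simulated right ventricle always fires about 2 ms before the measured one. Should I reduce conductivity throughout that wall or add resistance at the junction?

Leave conductivity alone until you have inspected the upstrokes and rebuilt your whole table from peak derivative times. Your mismatch could be pure measurement error. With this pacing, right ventricular signals often shoot up and then creep higher, probably as the septum shows through, which shifts 50% times roughly 2 ms later. Taking the Savitzky–Golay derivative peak on the first phase leaves about 1 ms of that error. Neither figure is firm enough to subtract. Fit both tables, and ask for electrode timings before letting a residual at two-phase sites change your parameters.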